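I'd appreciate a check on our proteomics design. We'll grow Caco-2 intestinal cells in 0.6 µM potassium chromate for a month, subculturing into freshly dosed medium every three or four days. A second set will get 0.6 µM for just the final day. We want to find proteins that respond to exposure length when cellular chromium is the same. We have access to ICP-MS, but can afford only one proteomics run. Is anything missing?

You need evidence that the two sets will contain the same chromium. Identical medium doesn't ensure it. With repeated passage in 1 µM chromate, A549 cells carry only about a third of what they contain after one day. A similar gap in Caco-2 would mix responses to internal dose into your list of responses to duration.

Spend two weeks finding out what your cells do. Follow the planned 0.6 µM schedule and send a washed pellet for ICP-MS each week, along with untreated and 24-hour pellets. Count and size the cells, then calculate chromium / (number of cells × mean volume).

If the long treatment gives the smaller value, scale the one-day dose down by the measured ratio. A ratio of one third, for instance, would make 0.2 µM worth trying. Cutting the dose may not cut uptake by the same factor, so in that case measure 0.1, 0.2, 0.3 and 0.6 µM in comparably grown flasks.

Interpolate the dose that gives the chronic concentration, and use it for the one-day samples in your proteomics run.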